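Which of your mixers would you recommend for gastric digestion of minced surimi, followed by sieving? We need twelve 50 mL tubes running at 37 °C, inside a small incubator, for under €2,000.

I don't sell equipment, but I'd choose an end-over-end tube rotator, which keeps mince suspended without grinding it. The Stuart SB3 and Grant PTR-35 are worth getting quotes for, and this class usually costs well under €2,000.

Before ordering, confirm that:

1. It holds twelve full 50 mL tubes, since the holder may be sold separately and you may need two units.
2. It is rated for continuous use at 37 °C.
3. It fits your incubator with the tubes turning, and the cable can exit.

Start at 15 to 20 rpm with 30 to 40 mL per tube, balanced and prewarmed. Check the liquid temperature, as the motor adds heat. If height is tight, use a compact orbital shaker at about 150 rpm with the tubes lying flat.

If your mince turns sticky, check an undiluted digest for clumps, which may survive gentle tumbling and stay on the sieve even when the fragments would pass.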